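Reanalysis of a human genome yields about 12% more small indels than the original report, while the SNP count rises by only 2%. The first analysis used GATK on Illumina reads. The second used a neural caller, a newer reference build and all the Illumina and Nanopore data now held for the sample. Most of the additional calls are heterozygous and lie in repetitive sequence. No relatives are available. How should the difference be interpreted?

Treat the extra 12% as a difference between methods, probably including many false positives, until it is validated. Heterozygous indels in repeats are just what Nanopore homopolymer errors, PCR slippage and misalignment produce. Shallow or older Nanopore reads can blur adequate Illumina evidence, making indel calls worse even with a caller trained on both. Long reads and neural callers also recover real variants in repeats, so counts alone cannot settle it.

First put both call sets on the same reference, split multiallelic records, left-align with bcftools norm, and compare PASS calls in shared callable regions using vcfeval. This removes differences in representation and accessible sequence. Then run GATK and the neural caller on the same Illumina reads against the new build, and add the extra data last. The step at which the calls appear identifies their source.

Inspect about 50 gained calls. Real ones should track one haplotype in phased long reads and have Illumina support wherever short reads map well. Single-base homopolymer changes seen only in Nanopore reads are the most suspect.

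Without relatives, your best check is to run both pipelines on HG002 at matched depth and chemistry, scoring against GIAB with repeat stratifications. Higher recall with stable precision supports a real gain. Combining platforms does not always hurt, so also score the neural caller on Illumina alone, and use its indels if it does better. Meanwhile, flag the additions as provisional and confirm any that matter independently.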